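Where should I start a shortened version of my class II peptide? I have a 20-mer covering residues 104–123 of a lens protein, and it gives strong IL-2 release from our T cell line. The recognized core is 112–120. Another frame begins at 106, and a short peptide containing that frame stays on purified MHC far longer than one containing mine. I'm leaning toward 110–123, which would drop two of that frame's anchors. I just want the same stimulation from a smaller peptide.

Start at 108, four residues before your P1, and keep that whole flank native. This already removes the other frame's P1 at 106. Going on to 110 removes its anchor at 109, but that residue is also your P-3. Native P-4 and P-3 residues can support your own register, and losing them can weaken potency severalfold and lower the plateau.

Your off-rates don't demonstrate competition. A trimmed test peptide may even understate your register's stability. Better evidence would be increased stimulation when the other frame is disrupted.

Run dose curves together for the parent and starts at 108, 109 and 110, all ending at 123 with identical end groups and a native core. Add the 108 version with glycines at 108 and 109. Partial rescue would suggest that both length and side chains matter.

Estimate EC50 and maximum from response = baseline + (maximum − baseline) × dose / (EC50 + dose), and require both to hold up on repetition. Support for this default is narrow, so your epitope may tolerate less.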